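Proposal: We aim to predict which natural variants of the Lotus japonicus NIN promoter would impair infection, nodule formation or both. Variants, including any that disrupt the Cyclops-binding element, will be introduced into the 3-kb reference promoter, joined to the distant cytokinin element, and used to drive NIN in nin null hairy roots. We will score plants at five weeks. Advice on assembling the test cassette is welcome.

Review: You will be grading variants in a reconstructed gene whose boundaries are still undecided. If such a gene is only just adequate, defects appear broader than they would in a more complete one.

A tightly cropped cytokinin element would create that problem. With 1 kb, disabling the Cyclops-binding element removes nodules as well as infection threads, whereas with 5 kb nodules persist, for reasons still unknown. You could therefore misclassify an infection variant as blocking both.

Specify about 5 kb, keeping roughly 2.4 kb upstream and 2.2 kb downstream of the 472-bp core. Verify that the reference cassette approaches wild type for each process, then count total and infected nodules separately for every variant. Since these predictions concern whole plants, test the endogenous site before claiming that any variant abolishes a process.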